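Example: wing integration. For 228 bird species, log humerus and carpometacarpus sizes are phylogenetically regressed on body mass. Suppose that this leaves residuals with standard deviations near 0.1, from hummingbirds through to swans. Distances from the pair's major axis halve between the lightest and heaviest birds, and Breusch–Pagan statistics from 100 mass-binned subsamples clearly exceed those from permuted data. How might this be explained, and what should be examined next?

Distance from the major axis measures how far a species departs from the usual relationship between the two bones. The permutation comparison indicates that its decline with mass exceeds chance, although overlapping subsamples are not independent replications.

Could the scatter simply track how variable each bone is? To halve the distances at an unchanged correlation, the residual standard deviations would also have to halve, yet they stay near 0.1 throughout. With equal spreads, variance perpendicular to the axis is σ²(1 − r), so halving the distances cuts 1 − r to about a quarter. For illustration, a correlation of 0.6 in light birds would become 0.9 in heavy ones.

The two bones are therefore more tightly integrated in heavier birds. One plausible explanation is that greater flight loads permit fewer workable wing proportions. We should next examine other wing pairs, compare them with leg pairs, and ask whether the trend holds within flight styles. Tightening concentrated in the wing would favour that mechanical explanation.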